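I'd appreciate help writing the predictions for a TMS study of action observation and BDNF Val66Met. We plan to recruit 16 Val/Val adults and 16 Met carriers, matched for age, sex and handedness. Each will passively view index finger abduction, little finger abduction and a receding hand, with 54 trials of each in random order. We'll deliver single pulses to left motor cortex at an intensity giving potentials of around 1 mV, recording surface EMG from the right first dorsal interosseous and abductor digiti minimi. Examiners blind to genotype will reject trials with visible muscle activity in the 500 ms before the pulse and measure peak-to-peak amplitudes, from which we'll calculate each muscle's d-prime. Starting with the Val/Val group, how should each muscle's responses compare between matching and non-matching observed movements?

Watching a movement tends to raise corticospinal excitability in the muscle that would perform it. The first dorsal interosseous abducts the index finger and the abductor digiti minimi abducts the little finger, so their preferences should run in opposite directions, with the receding hand providing a reference for general visual and attentional effects.

Slight contraction also enlarges evoked potentials, so it is worth asking whether tension could produce that pattern. It would have to rise selectively in the matching muscle, trial by trial, while escaping your EMG screening. Random ordering prevents participants from preparing for a particular movement, and rejecting activity in the preceding 500 ms removes trials with detectable imitation. General tension would affect matching and non-matching trials alike and could not give opposite preferences in two muscles recorded together. The same applies to one genotype being generally tenser, since d-prime is a standardised contrast within each person and rejection is blind. Background contraction therefore gives no reason to alter the prediction.

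In Val/Val participants, predict larger first dorsal interosseous potentials during observed index abduction than during little finger abduction, and larger abductor digiti minimi potentials during observed little finger abduction than during index abduction. Scored as matching minus non-matching, mean d-prime should be positive for both muscles, although modest, with considerable overlap between individual trials.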